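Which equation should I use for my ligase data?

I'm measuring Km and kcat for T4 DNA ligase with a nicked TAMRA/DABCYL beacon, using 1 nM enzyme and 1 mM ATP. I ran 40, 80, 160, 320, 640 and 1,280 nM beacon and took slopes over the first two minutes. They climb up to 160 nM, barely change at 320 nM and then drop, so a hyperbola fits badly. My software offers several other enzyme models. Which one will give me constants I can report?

Keep the hyperbola for now, and change the concentrations. A beacon can stop reporting faithfully before the ligase saturates. At high concentrations its fluorescence rise can be delayed, so early slopes fall even while sealing continues normally. Those points should drag Km and Vmax down, and a substrate-inhibition model would give you a convincing but spurious Ki.

1. Look at your raw traces. Flag every concentration with a slow start or a reduced rate, and put your cutoff safely below them.
2. Rerun with the points packed under that cutoff, since you probably have only three usable ones. Try 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate. Keep ATP saturating, and lower the enzyme if the dilute wells deplete quickly.
3. Include 300, 600 and 1,200 nM as diagnostic wells. A ceiling around 300 nM is only a guide, as the evidence is narrow and the cause is unproven.
4. Calibrate with dilutions of nicked beacon and of sealed beacon, made with one continuous strand replacing the two short ones. Your conversion factor is the sealed slope minus the nicked slope. Don't count on matched standards to repair a lag.
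5. Test the drop without the beacon. Ligate a fluorescently end-labelled, quencher-free version over the full range under the same conditions, stop early and run a urea gel. Compare fraction ligated × substrate concentration, because the fraction alone declines with normal saturation. Inhibition is worth modelling only if these rates fall too.
6. Divide the valid initial slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]), and calculate kcat = Vmax/[E]. Higher points can stay if they show no lag and agree with the gel. State what you excluded and why.

You may reach only twice Km, so expect modest precision and an extrapolated kcat. Refit without the top retained concentration to check stability. If Km approaches or exceeds your ceiling, switch to gel time courses.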